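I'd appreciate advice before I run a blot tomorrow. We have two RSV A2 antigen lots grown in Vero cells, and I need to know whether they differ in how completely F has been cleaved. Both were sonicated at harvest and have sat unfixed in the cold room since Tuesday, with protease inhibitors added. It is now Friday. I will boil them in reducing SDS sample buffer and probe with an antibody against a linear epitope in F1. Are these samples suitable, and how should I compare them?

They are suitable, and an ordinary Western blot will answer your question. I would ask for new material if you were measuring binding to prefusion F on intact particles. Sonication can leave little of that form, and spontaneous refolding removes nearly all of it from unfixed A2 in about three days in the cold. You are going to denature the protein and detect a linear epitope, so its previous fold makes no difference. Leave the samples unfixed, since formaldehyde crosslinks would only complicate the bands.

Load equal amounts of total protein from each lot in a short dilution series, alongside a size marker and uninfected cell material. Run the gel, transfer, block and probe as usual. Look for uncleaved F0 at roughly 70 kDa and F1 at roughly 50 kDa.

Using unsaturated exposures, subtract the local background and calculate the cleaved fraction as F1 divided by the sum of F1 and F0. Repeat with separately prepared aliquots, and compare the difference between the lots with the variation between blots.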